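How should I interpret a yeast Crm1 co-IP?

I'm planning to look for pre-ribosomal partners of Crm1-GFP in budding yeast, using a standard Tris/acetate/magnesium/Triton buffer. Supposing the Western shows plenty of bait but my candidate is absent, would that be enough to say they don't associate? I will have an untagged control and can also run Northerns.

No. That buffer can miss even Crm1's known cargoes, so probe for 20S and 27S. If both are enriched, keep your protocol. If you get bait alone, your negative is uninformative.

Crm1-GFP recovers both, plus 35S, without added Ran in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative. Compare the buffers on split extracts at similar bait recovery. Should both fail, withhold judgment. Should only phosphate enrich the cargoes over untagged, switch and retest your candidate.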